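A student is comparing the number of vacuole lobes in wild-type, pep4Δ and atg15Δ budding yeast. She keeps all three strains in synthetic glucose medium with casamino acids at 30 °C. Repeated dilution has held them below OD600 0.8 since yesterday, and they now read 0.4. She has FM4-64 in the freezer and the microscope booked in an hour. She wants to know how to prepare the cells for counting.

Use the ordinary FM4-64 protocol, with a chase of about 30 minutes for all three strains.

**Question 1. What makes half an hour the right choice?**

The dye enters the plasma membrane and passes through endosomes before it reaches the vacuole, so the chase must cover that journey. In early stationary phase, the journey is slow. Wild type then needs about 3 hours, and pep4Δ and atg15Δ cells are often incompletely labelled even at that point, so each strain needs its own pilot. These cultures, however, have been kept dilute for many generations and are at OD600 0.4. They are in log phase, where the delay that comes with older cultures does not apply.

**Question 2. What should she do at the bench?**

1. Collect an aliquot of each growing culture.
2. Pulse the cells with 2 µM FM4-64 in growth medium for 5 minutes.
3. Pellet them gently and wash away the free dye.
4. Resuspend them in dye-free growth medium and shake for about 30 minutes at 30 °C.
5. Take fluorescence stacks and transmitted light images, making the routine check that the red rims follow the vacuoles.
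6. Count the lobes in each cell, using the same rules for every genotype.

Starting the strains a few minutes apart lets her image each after the same interval. The first slide will be ready in time for her booking.

**Question 3. Do the two deletions justify a 3 hour chase anyway?**

They do not. The reason to give these mutants several hours comes from their behaviour as cultures approach stationary phase, and genotype alone does not call for it. Her cells would also keep dividing during the wait, which would move them away from the growth state she set out to examine. She should stain as usual and go ahead with the counts.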